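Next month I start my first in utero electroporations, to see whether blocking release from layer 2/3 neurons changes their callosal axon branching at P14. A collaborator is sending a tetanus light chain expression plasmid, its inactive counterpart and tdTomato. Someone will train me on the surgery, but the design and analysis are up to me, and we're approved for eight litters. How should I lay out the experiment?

I'd compare active toxin plus tdTomato with inactive toxin plus tdTomato within each litter, so that litter differences cancel. Assuming mice, electroporate one somatosensory cortex at E15.5, using about 1 µg/µl toxin plasmid and 0.5 µg/µl tdTomato, endotoxin-free and ideally CAG-driven. Five 50 ms pulses at around 35 V are a usual starting point.

Pups lose their uterine order at birth, so mark one condition with a little GFP plasmid, swapping which between litters, and sort them by fluorescence at P1 or P2. If that's impractical, assign whole litters, accepting much less power.

Budget two litters for learning and checking expression, and six for the experiment, aiming for eight to ten usable pups per condition. Keep surgeries under about 30 minutes and disturb dams little around birth, since lost litters are your main risk.

Perfuse at P14 and cut 100 micron coronal sections. Working blind at matched levels, measure contralateral fluorescence by layer, normalised to labelled axons in the white matter. That measures innervation, so for branching itself, trace sparse axons in thicker sections, using dilute Cre with a Cre-dependent reporter if you can get them.

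Set exclusions for weak or misplaced electroporations beforehand, and check migration, cell survival and midline crossing. VAMP2 loss in labelled terminals supports toxin activity. Analyse one value per pup, with litter as a blocking factor.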